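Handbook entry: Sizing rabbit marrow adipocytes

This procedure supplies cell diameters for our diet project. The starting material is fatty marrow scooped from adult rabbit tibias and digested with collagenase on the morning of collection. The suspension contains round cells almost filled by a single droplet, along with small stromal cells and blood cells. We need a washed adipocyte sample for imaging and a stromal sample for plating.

These suspensions arise when digestion frees adipocytes that matured inside the animal. That origin matters, because adipocytes differentiated in culture may sink or float, for unknown reasons, and both fractions must then be checked. Six-day OP9 pellets, for example, can hold every stage and need gentle size sorting. Our cells come directly from tissue and far exceed the roughly 40% lipid by volume needed to rise in buffer, so ordinary flotation is appropriate.

1. Pass the digest through a coarse mesh, which removes fragments while letting large cells through.
2. Let it stand or spin it gently, so that the adipocytes rise intact.
3. Remove any clear surface oil, since free droplets can be mistaken for cells.
4. Transfer the creamy layer with a wide-bore tip to limit shear.
5. Wash and refloat it to remove enzyme and trapped small cells.
6. Image promptly, measuring only nucleated cells so that oil is excluded.
7. Spin the remaining liquid and plate the pellet, which contains the stromal cells.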